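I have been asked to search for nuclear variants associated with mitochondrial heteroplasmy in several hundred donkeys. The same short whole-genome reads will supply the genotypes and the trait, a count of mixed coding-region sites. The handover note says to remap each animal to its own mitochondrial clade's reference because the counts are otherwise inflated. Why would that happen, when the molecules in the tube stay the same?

The effect itself is clear. Donkey reads give far more mixed sites against the other clade's reference than against their own, in both directions, despite high depth and strict filtering. Real heteroplasmy cannot depend on my reference, so the excess comes from the analysis.

The exact cause is unsettled. Aligners favor reads resembling the reference, and divergence may let reads from nuclear copies of mitochondrial DNA show up as minor alleles. Alignment or calling errors at divergent sites are another candidate. I don't need to choose between them, because matched references largely remove the false clade difference.

For my scan, the danger is that a single reference makes the trait partly a measure of maternal clade. Any nuclear allele that is commoner in populations rich in Clade A could then look associated with heteroplasmy. I need to get the trait right before fitting anything.

First, I'll map everything to NC_001788, the Clade B standard, with BWA-MEM. I'll remove duplicates and quality-failed reads and keep properly paired primary alignments with mapping quality above 30.

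Second, I'll make ANGSD consensuses at minimum base quality 20 and depth 5, build a coding-region tree, and label each donkey A or B.

Third comes the step that matters most. I'll remap the A animals to MK982180 with exactly the same settings, expecting many fewer mixed calls and also fewer missing positions.

Fourth, I'll count sites with a minor-base frequency of at least 0.15 from each animal's matched alignment.

Only then will I judge consensus quality, excluding sequences above the boxplot upper whisker for mixed or missing sites, with separate limits if the clades differ. Doing that earlier would mean judging animals on inflated numbers.

The association model will get its usual adjustment for relatedness and population structure, and its trait column will hold MK982180 counts for Clade A and NC_001788 counts for Clade B.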